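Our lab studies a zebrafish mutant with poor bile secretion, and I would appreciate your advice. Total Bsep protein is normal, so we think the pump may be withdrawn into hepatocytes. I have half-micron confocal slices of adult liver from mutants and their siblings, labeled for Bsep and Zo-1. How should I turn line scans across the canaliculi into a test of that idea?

First check that your scans resolve two similarly bright Zo-1 peaks, since this approach requires them. Center a 0.5 µm window on each and total the Bsep. Divide by the cytoplasmic total from both flanks, taking the next 0.5 µm outward and another 1 µm farther in. Withdrawal reduces this quotient.

Ignore the canalicular middle, however inviting it looks. It may sample microvilli or bare lumen, which probably explains its weaker discrimination. These widths come from rats, so check that they fit zebrafish canaliculi and detect known retrieval, then compare genotypes with fish as replicates.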